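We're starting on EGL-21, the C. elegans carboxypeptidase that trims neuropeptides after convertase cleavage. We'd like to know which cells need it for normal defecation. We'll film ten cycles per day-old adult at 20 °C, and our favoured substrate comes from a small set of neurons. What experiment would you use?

Your enzyme shares vesicles with its cargo, so the two may be released together. Once a catalyst gets outside, it could serve cells that never made it. Restoring EGL-21 to your favourite neurons might thus fix defecation by supplying other cells' peptides, and you would pick the wrong circuit.

That is conjecture for EGL-21. The convertases just upstream can rescue dauer formation from tissues without detectable substrate, perhaps through secretion, but other labs see tightly restricted rescue of other traits. Even secreted AEX-5 can work from one neuron class and fail from another, so you will have to check.

Map enzyme and substrate with separate reporters. Then try rescue from your candidate neurons, the enzyme's other native sites and one tissue that lacks it, each against non-transgenic siblings. Finally, excise endogenous egl-21 from the candidate cells. If they are the required source, excision should disturb defecation, and a single copy expressed there should restore it.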